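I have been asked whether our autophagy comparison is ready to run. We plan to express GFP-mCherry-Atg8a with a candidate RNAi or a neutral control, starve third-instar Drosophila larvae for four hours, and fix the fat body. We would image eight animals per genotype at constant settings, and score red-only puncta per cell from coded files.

I would be inferring traffic from what is present at one moment. That can fail when a marker is cleared too quickly to build up, making busy cells look idle.

Garland nephrocytes can do this with the same reporter, probably through rapid digestion. They can lack large puncta and reliable mCherry, so one reads lower whole-cell GFP as more autophagy. Reports are mixed, and for that tissue I would check the direction with Tor and Atg5 knockdowns.

But the problem needs the scorable structures to vanish, and we are dissecting fat body. There, autophagy produces large vesicles in which mCherry persists after acid has quenched GFP. The thing I intend to count stays visible. I will approve the plan as written, count red-only puncta, and compare genotypes using animals as replicates.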